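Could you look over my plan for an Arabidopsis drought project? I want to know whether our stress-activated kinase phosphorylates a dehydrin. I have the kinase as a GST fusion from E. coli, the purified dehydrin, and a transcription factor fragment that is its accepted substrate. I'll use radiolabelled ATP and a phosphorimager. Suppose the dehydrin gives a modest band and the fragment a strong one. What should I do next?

Most people would first repeat the assay and add a kinase-dead fusion. Losing the band with that mutant would implicate the active site, but neither step would show that the kinase can do the job without GST.

That matters because of human VRK1. Its GST fusion radiolabels free histone H3 as well as its usual substrate, BAF. Take GST away and the H3 signal falls below detection while the BAF signal holds. It isn't established that your plant kinase shares this behaviour, but you can't assume it is exempt.

1. Make a GST-free version, by cleavage or by recloning with a small tag such as His or FLAG.
2. Bring it and the fusion to the same molar concentration.
3. Test each on the dehydrin and on the transcription factor fragment in a single experiment, staying below signal saturation.

The fragment tells you whether the new enzyme is equally active. If it is, and the dehydrin band disappears, that band depends on the GST preparation. Pursue the dehydrin as a substrate if the GST-free kinase labels it too.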